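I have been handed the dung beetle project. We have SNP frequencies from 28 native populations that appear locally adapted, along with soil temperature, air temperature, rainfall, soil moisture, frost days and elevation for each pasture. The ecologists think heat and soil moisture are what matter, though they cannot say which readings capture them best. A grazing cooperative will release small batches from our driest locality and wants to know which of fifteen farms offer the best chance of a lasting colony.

Above all, I need to estimate each variable's SNP effects in its own latent factor mixed model. My six variables move together, and 28 populations give a joint model little basis for dividing effects among them. Its noisy coefficients could order the farms worse than plain environmental distance would. Separate models count shared effects more than once, but that is probably the smaller error, since the real drivers seem to be on my list.

So I will standardize the variables, put the farms on that scale, and take K from a genetic PCA. Using every SNP that passes quality and frequency filters, I will run LEA's `lfmm2` six times and bind the effects into B, with L SNP rows and six columns. For each farm's vector d of differences from the source, the geometric genomic offset is dᵀBᵀBd/L. Lowest ranks first.

The advantage is unconfirmed outside simulation, so I should compare my order with squared Euclidean distance and refit with each population omitted. The cooperative will get ranks, because these scores are not probabilities.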